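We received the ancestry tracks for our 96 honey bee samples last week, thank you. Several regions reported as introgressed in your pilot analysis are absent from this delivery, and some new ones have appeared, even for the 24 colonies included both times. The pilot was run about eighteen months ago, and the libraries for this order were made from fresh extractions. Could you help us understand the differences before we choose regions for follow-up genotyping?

The likeliest explanation is that borderline regions have crossed the calling threshold, although we need to compare the two runs to confirm that. Any change in software, reference panel or coverage can do this, as can fitting the model to 96 samples together. Short regions are especially vulnerable, and they are common given the honey bee's high recombination rate.

The fresh extractions could matter just as much if they came from different bees. Workers in a colony have many different fathers, so their ancestry really does differ, and a queen may have been replaced between collections. Could you tell us whether you used the original specimens, and send any collection dates and requeening records?

We would first confirm that both deliveries use the same assembly, then compare genotypes for the 24 repeated colonies to distinguish identical bees, relatives and possible sample swaps. Running the pilot reads through the current pipeline would then separate the causes. Differences that disappear came from the analysis, while those remaining point to the samples or sequencing.

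For follow-up, prioritize regions with strong support in several colonies, ideally in both runs, and choose three to five ancestry-informative SNPs in each. Please don't discard a pilot region that matters to you yet, as it may sit just below the threshold. Genotyping both the old and new DNA, if available, would test it directly.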